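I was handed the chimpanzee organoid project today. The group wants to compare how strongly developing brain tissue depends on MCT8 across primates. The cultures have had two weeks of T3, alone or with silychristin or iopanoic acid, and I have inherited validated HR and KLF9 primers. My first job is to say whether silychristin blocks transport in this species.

I cannot make falling HR my test. In human organoids, prolonged silychristin with T3 can raise such transcripts beyond T3 alone, as deiodinase inhibition does.

I need medium taken 72 hours after full replacement, plus tissue-free T3 wells. I will compute 1 − (culture T3 / tissue-free T3) and look for reduced depletion, after excluding shrinkage and apoptosis. If 3,3′-T2 / (3,3′-T2 + 3′-T1) stays at its T3-only level, transport is the likelier target. A large rise suggests deiodinases. The human evidence is narrow, so I must establish these directions afresh in chimpanzee pilot batches.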